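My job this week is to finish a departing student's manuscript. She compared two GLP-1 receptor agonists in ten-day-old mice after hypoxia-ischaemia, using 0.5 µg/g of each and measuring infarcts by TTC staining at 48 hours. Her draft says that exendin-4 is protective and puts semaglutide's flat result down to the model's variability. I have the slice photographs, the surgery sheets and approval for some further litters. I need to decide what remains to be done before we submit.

Variability is a tempting explanation, but I can't find a single blood glucose value. Semaglutide at this dose can leave injured pups hypoglycaemic from the first half hour into the next day, even though exendin-4 is tolerated. That could enlarge infarcts systematically, and no amount of replication would average it away.

Today I'll match surgery sheets to photographs to see which groups lost pups. The first new litters will go to glucose measurements in injured animals from every arm, taken before dosing, then at 30 minutes, 2 hours and 24 hours.

If I see a fall, I'll feed 2 mg/g glucose and check that it stays corrected. Next I'll cross supplementation with three treatments: vehicle, her dose and a single 0.25 µg/g injection. Keeping her dose matters, because the case for masking is still slender, and only rescue at that dose against glucose-fed controls would isolate glucose's contribution. I'll watch nest temperatures too, in case cooling mimics protection.

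Should glucose stay level, I'll look at exposure, timing and power. Until then, her sentence about variability stays out.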